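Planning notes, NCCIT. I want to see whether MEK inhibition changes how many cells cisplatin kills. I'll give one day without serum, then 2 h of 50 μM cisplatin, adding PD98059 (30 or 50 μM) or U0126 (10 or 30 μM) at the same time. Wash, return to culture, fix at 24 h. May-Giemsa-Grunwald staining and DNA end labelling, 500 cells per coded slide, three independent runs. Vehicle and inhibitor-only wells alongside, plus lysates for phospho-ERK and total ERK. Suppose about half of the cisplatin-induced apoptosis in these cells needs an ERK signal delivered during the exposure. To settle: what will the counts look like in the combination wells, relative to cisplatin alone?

Since the ERK signal is needed during the exposure, I first wonder whether inhibitors added alongside cisplatin act soon enough. Both enter cells within minutes, whereas cisplatin must enter, aquate and form adducts before much damage signalling develops. Serum starvation also lowers existing ERK activity. The inhibitors would have to lag by a good part of the two hours to miss the signal, which is unlikely at these doses. ERK recovery after washing shouldn't restore a signal that was required earlier.

Could they instead change sensitivity by disturbing the cell cycle? Sustained MEK inhibition can hold cells in G1, but to rival the expected effect it would have to move a substantial fraction of cells into a more or less sensitive phase. Two hours of reversible inhibition, after a day without serum in every well, should redistribute very few, and cisplatin forms adducts throughout the cycle. I'd expect only a small contribution.

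So I expect the combination wells to show roughly half the cisplatin-induced apoptosis, by both morphology and end labelling. For illustration, if vehicle gives 5% and cisplatin 45%, effective MEK inhibition should give about 25%, or 125 apoptotic cells per 500 rather than 225. Inhibitor-only wells should stay near vehicle. U0126 should come close to that full protection at both doses, while the weaker PD98059 may fall somewhat short, especially at 30 μM. Lysates taken during the exposure should show correspondingly reduced phospho-ERK with unchanged total ERK.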